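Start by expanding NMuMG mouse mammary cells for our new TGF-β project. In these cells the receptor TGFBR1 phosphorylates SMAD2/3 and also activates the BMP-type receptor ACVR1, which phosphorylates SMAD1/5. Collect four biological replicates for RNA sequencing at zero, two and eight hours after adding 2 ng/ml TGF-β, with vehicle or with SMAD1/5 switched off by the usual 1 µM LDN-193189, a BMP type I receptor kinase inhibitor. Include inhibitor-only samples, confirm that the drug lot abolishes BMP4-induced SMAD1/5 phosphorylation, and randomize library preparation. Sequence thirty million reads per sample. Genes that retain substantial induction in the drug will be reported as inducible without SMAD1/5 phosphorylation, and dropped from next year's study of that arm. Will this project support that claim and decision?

The claim depends on SMAD1/5 phosphorylation really being absent when TGF-β and the drug are both present. Does the BMP4 control establish that? It shows that the lot is active and blocks BMP-driven receptors. But TGF-β reaches SMAD1/5 through a different complex, in which TGFBR1 activates ACVR1. A reversible, ATP-competitive inhibitor leaves some kinase activity, and how much phosphorylation that sustains depends on how strongly the kinase is driven. TGFBR1 can also phosphorylate SMAD1 directly under some conditions, and it is much less sensitive to LDN-193189. So the BMP4 blot could be blank while TGF-β still produces a signal.

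Would a small remainder matter? If a sensitive promoter is nearly saturated by the normal pulse, a fraction of that pulse could preserve much of its induction. That gene would be called independent and dropped, despite needing SMAD1/5. Replication would only reproduce the error, and inhibitor-only samples cannot reveal a leak that requires ligand.

What about the drug partly inhibiting SMAD2/3 signalling at 1 µM? That is plausible, but it would mainly reduce induction and keep extra genes in next year's study. It hardly threatens a claim about genes that stay induced.

Could the sampling miss something? Four replicates at thirty million reads should resolve substantial induction, and two and eight hours cover early and later transcription. However, SMAD1/5 phosphorylation after TGF-β peaks at around an hour and then fades, so checking it only at harvest could give false reassurance.

As designed, I do not think the project supports the claim or the exclusions. I am confident that the control leaves this gap, though less sure how large any leak would be. Before sequencing, I would blot phospho-SMAD1/5 after TGF-β with and without the drug, at thirty, sixty and 120 minutes, beside unstimulated and inhibitor-only cells. Sequencing should proceed only with a blockade that holds the signal at the inhibitor-only level. Otherwise, retained induction means only resistance to LDN-193189, and those genes should stay in.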